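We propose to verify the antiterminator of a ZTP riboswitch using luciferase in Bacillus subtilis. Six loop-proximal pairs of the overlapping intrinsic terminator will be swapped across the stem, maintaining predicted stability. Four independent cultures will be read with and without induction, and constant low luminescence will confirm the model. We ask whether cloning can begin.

Review. The proposal treats a change to shared structure as selective. Such changes often disturb whatever else that structure supports. In the kinase BRAF, for example, a mutation aimed at dimer formation also reduces the binding of some inhibitors.

Here termination could suffer along with antitermination. The mutant would then shine, and the authors might discard a valid model.

I would revise before cloning. Just four loop-end flips can impair a purine riboswitch's terminator despite unchanged pairing, GC content and U-tract. The effect is unexplained, and this hairpin may be more tolerant, but predicted stability cannot settle that. Please introduce flips one pair at a time from each end of the overlap, and assay every terminator without the aptamer and upstream antiterminator strand. Rest the conclusion on the smallest mutants that retain wild-type termination and lock the full switch off.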